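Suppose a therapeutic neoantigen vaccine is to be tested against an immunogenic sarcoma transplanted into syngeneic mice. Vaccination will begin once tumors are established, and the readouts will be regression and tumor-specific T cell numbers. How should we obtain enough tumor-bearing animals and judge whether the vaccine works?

CD8 cells restrain new grafts, so removing them can improve take. One anti-CD8 dose achieves this for an antigenic pancreatic line, with cells returning in roughly three weeks. For unreliable sarcomas, pilot 200 µg intraperitoneally at inoculation against isotype, confirming better take, depletion and recovery.

But outcomes also reflect immune history: in some models, brief blockade at implantation prevents cures by radiation plus anti-CTLA4. Whether therapy suffers after recovery from anti-CD8 is unresolved. Therefore, vaccinate undepleted mice with similarly sized tumors too, stain both groups' tumor-specific CD8 cells for CD103, and keep the vaccine if only depleted mice fail.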